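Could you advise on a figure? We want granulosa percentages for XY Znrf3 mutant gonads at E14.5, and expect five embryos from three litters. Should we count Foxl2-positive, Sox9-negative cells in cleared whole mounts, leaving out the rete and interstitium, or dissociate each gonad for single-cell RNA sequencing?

Your first option lets one staining pattern define identity in altered tissue. Markers often have other bearers, which then inflate the tally. The protein MPP8, used to locate the HUSH silencing complex, also binds the genome without it, and can rise where HUSH falls.

Foxl2's other bearers are supporting-like cells. In your mutant they expand, become feminised and appear to reach beyond the rete, so your exclusions would still leave granulosa differentiation overstated.

Choose sequencing. Cluster with stage-matched XX and XY controls of the same strain, and count granulosa cells, supporting-like cells and precursors separately. If you also image, include Pax8 and score anything above negative-control background, as Foxl2-rich supporting-like cells express little. No known marker separates them cleanly, so keep imaging counts provisional until the sequencing confirms them.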